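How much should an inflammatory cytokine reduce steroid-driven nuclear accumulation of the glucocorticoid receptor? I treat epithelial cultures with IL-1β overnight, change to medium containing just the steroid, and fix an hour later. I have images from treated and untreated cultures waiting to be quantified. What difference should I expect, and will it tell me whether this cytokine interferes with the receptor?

Images like these come from two incubations, and the nuclear signal depends on what was in the medium during each. Your medium change removed the cytokine just as the receptor began to move. Expect about the same signal as with steroid alone, because inhibition that takes hours to develop need not survive an hour of washout. Adding IL-1β only with the steroid should also do little. With it present in both phases, expect a drop of roughly 30%.

Your current images therefore cannot rule out interference. Repeat with four steroid-treated groups, giving cytokine in neither phase, overnight only, during the challenge only, or throughout. Change the medium identically in all four, and include vehicle and cytokine-only controls. Divide each nuclear intensity by the steroid-only value and multiply by 100. If the throughout group falls while the overnight group stays near 100, the effect depends on the cytokine remaining present.

These expectations rest on one lung cell line and one washout schedule. A small residual decrease is possible, and you can test persistence by varying the gap before the steroid.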